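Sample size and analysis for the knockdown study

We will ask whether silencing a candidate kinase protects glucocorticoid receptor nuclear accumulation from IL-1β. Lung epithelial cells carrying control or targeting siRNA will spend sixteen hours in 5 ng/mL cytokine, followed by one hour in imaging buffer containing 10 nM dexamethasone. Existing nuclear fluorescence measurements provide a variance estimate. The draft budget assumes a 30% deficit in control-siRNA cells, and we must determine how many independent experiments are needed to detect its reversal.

The assumed deficit applies only if IL-1β remains present with the steroid. After transfer to cytokine-free buffer, we expect little or no deficit, leaving the knockdown almost nothing to reverse.

Pretreated cells will therefore receive imaging buffer containing both 5 ng/mL IL-1β and dexamethasone. Because the 30% estimate is thinly supported, a control-siRNA pilot will compare this schedule with washout and steroid alone. We will calculate the deficit as 100 × (1 − continuous-exposure intensity / steroid-only intensity), and base replicate numbers on the smallest worthwhile reversal of that deficit.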